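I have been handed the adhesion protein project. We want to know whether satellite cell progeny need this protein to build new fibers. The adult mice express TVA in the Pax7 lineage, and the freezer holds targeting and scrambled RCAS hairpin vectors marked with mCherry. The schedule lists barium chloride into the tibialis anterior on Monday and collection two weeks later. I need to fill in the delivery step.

Most people would inject the virus straight into the muscle a few days after the barium chloride. Is there any reason I shouldn't?

I would worry if we were asking what keeps satellite cells asleep. Damaging muscle to help RCAS integrate would wake the very cells I wanted to watch. In that case I would leave the leg alone and give concentrated virus through the tail vein three days running, which can label enough cells even though RCAS prefers dividing ones. Three weeks on, I would want labeled controls above 95% Pax7+ and below 5% MyoD+, and would read added MyoD and red fibers as lost quiescence. Labs have had uneven success with that, so I would check labeling in a few mice first.

But Monday's injury is part of our question. We are studying repair, and the cells will be dividing briskly by Wednesday. There is no resting state to protect.

I will inject locally on days two and three, verify knockdown, and compare the number and size of mCherry+ regenerating fibers between hairpins.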